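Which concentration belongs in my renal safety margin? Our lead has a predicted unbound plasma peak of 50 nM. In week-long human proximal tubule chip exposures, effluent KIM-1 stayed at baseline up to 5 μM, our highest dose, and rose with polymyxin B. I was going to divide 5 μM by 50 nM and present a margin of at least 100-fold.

You do not have a numerator yet. KIM-1 can remain at baseline tenfold above a cell-killing concentration despite a good polymyxin B response, although how often is unknown. Run live/dead and nuclear staining in chips across your doses and controls, taking 100 × (nuclei − dead cells) / nuclei as each chip's viability. Quantify parent and metabolites in inlet medium, effluent and lysates by LC–MS/MS, because nominal doses may overstate delivery. Then divide the highest confirmed unbound exposure without detectable injury by 50 nM. That margin describes the chips and does not establish safety in patients.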